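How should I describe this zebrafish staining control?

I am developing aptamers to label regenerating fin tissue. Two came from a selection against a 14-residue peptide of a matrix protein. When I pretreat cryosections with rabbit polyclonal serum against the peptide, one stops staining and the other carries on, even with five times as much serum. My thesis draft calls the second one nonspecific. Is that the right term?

Write "specificity unresolved" for now. Antibodies can cluster on seven or eight residues, leaving the rest available to an aptamer. Five times the serum only supplies more of the same antibodies. How common this is remains unknown, but you can test your own reagents.

Bind the serum's antibodies to protein A beads and wash. Expose half to 3 µM peptide for one hour, leaving half without. Wash three times so that only captured peptide remains. Add each aptamer separately at 1 µM for another hour, wash three times, elute in 0.15 M NaOH, and neutralise with equimolar HCl. Using replicate qPCR and standards, calculate the ratio of copies with peptide to copies without. A ratio well above one for the persistent aptamer, and near one for the blocked aptamer, suggests that it binds alongside the antibodies.

Then check the fins. Pre-incubate 250 nM aptamer with a 50-fold molar excess of recombinant target, and leave the protein in during staining. It should suppress this signal but not an unrelated aptamer's. If a pull-down and antibody blot also detect the endogenous protein, write "consistent with an epitope left uncovered by the antiserum".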